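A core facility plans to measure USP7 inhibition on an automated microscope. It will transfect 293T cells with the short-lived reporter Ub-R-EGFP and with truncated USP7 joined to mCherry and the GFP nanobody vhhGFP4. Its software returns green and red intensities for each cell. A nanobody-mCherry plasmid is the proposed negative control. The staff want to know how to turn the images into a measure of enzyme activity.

**1. What is the usual calculation, and where does it fail?**

Most people would subtract the nanobody-only signal and call the remainder catalysis. However, that control also lacks the enzyme's bulk and binding surfaces. With these constructs and cells, a catalytically dead fusion can preserve nearly as much GFP as the active one, and strong inhibitors can appear almost inert. Tight binding is required for this. The fusion might shield the reporter or its ubiquitin chains, or residual catalysis might sustain the signal under drug. Because it happens in the cells, a microscope is misled just as a cytometer is.

**2. What should go on the plate?**

The most important change is to put R35Q into vhhGFP4. This lowers nanobody-only stabilization about 50-fold and brings back inhibitor sensitivity, while retaining about half the active fusion's stabilizing activity. E103Q also works, at slightly greater cost, but combining the two abolishes the benefit of tethering.

Cotransfect the reporter with active, dead and enzyme-free versions of the R35Q fusion, and with mCherry alone. Leave some cells untransfected. Give duplicate wells 10 μM FT671 for at least 16 hours, alongside vehicle wells, and image 24 hours after transfection.

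**3. How should the images be scored and judged?**

Subtract image background and group cells into logarithmic bins of mCherry intensity. Fit a four-parameter curve of GFP against mCherry for each condition. Set a GFP threshold from the untransfected cells, and find the mCherry level at which each curve crosses it. A lower crossing means stronger stabilization.

If the dead fusion is dark but FT671 has little effect, check compound exposure and try lower expression. Begin testing compounds once the active fusion crosses well before the dead one and FT671 suppresses its signal.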